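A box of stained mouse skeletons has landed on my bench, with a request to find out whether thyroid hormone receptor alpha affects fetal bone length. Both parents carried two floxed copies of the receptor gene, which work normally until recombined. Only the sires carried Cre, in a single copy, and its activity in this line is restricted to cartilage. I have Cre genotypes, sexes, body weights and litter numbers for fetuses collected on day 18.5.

Thyroid hormone and pregnancy make me stop to consider whether the siblings are a fair baseline. They can fail when a mutation changes hormone handling in the mother, uterus or placenta. Then even genetically normal fetuses may develop abnormally, and separate wild-type matings are needed to reveal what the litter shares.

Here, though, the dams have no Cre and their receptors work normally. Deletion occurs only in fetal cartilage, leaving the uterus and placentas intact. It changes how that cartilage responds to hormone, with no plausible effect on the supply to a neighbor. An additional cross would use animals without helping answer this question.

I will use the Cre-negative littermates, which match the mutants for mother, gestational age and floxed alleles. I will measure femurs and tibias with genotypes concealed, then model length against genotype, sex and litter size, with litter as a random effect. As with any conditional line, I will check the records for deletion efficiency and effects of Cre alone before attributing a difference to the receptor.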